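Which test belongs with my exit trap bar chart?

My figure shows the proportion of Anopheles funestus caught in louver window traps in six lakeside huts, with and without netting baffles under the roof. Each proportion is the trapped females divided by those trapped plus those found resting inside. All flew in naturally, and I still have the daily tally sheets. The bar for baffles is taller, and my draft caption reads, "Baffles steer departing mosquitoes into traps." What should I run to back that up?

Best answer: Test the number trapped, because even a highly significant difference between those bars cannot support your caption. If the netting lets fewer mosquitoes in, the resting catch may shrink and lift the bar while the trap collects the same number or fewer.

From your tallies, plot trapped, resting and total females per hut-night, putting any culicines in a separate panel. Model each count with terms for baffles, hut, sleeper and date, and extract the with-to-without ratios and their confidence intervals. The pooled trapped ratio over the pooled resting ratio equals the odds ratio between your bars, so you can see which is responsible.

Should trap numbers increase without the total dropping, write "consistent with diversion." Should they stay level or slip while resting numbers fall, write "higher proportion owing to smaller room catches." If the total drops too, mention reduced entry as an unmeasured possibility.

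This does not necessarily happen in every hut, as reports are few and conflicting. Check yours, including whether the interval still allows a worthwhile increase.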